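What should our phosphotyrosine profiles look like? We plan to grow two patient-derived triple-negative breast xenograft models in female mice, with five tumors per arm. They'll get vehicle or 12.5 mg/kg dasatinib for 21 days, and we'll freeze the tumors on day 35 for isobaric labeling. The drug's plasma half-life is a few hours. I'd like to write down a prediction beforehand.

Best answer: You have a fast clearance rate alongside a long dosing history. The rate predicts when drug disappears from plasma, but can badly underestimate how long repeatedly dosed tissue stays changed. Going by half-life, you would predict identical arms after your fourteen-day gap, and might then normalize away a broad decrease as uneven loading.

Predict lower phosphorylation of Src family kinases, substrates such as CDCP1 and protein kinase C delta, and other targets including DDR1. After this regimen, that pattern can last one to three weeks, even in tumors that regrow. It is unexplained, and the evidence is too slim to promise a size.

To preserve it, correct loading with channel medians from the immunoprecipitation supernatant, and don't center on the phosphopeptides. Then calculate log2(treated / mean vehicle) for each site within each model, and confirm that the direction agrees in both.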